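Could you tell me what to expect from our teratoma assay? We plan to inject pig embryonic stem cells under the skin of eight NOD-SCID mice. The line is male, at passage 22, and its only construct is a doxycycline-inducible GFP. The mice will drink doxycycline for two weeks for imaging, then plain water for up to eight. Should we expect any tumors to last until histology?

Yes, if the line forms teratomas, I would expect them to keep growing through the change of water.

I did pause over removing an inducer so long before collection, since tissue built under an artificial growth signal may recede when that signal ends. Grafts of pig iPSCs that need doxycycline-driven reprogramming factors can halve in diameter within a week of withdrawal, probably because they never stop needing those factors.

For that to happen, though, the drug has to be driving something that sustains the cells. Yours switches on only GFP, so the fluorescence will fade while growth carries on.

Keep your schedule. Palpate and measure at the usual intervals, harvest at your planned endpoint or earlier if humane limits require it, and look for derivatives of all three germ layers.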